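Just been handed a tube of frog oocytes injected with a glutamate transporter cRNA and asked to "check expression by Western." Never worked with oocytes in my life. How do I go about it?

Make a yolk-free detergent extract and run about one oocyte's worth per lane, since yolk is what usually ruins these blots. First ask when they were injected (two to four days is typical), whether the construct is tagged, and for uninjected oocytes from the same batch as your negative control.

- If they're live, keep them at 16 to 18 °C in ND96 and pick ten firm, evenly pigmented ones with a wide-bore pipette. If frozen, thaw them in lysis buffer on ice.
- Use 20 µL per oocyte of 20 mM Tris pH 7.5, 100 mM NaCl, 1% Triton X-100 and protease inhibitors. Pipette until dispersed and leave on ice for 20 minutes.
- Spin at 15,000 g for 10 minutes at 4 °C. Collect the clear layer between the floating lipid and the pellet, then repeat.
- Add reducing sample buffer and leave at room temperature for 30 minutes. Boiling aggregates transporters, and even 65 °C can.
- Run a 10% gel, transfer, check with Ponceau and probe as usual.

For an EAAT, expect a broad band around 60 to 80 kDa, often with dimers and trimers. The monomer can run lower because membrane helices bind SDS atypically. A band just above it may be a glycoform or an aggregate, so compare heated and unheated aliquots before labeling it. One that grows with heat is probably aggregate.

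If the signal is weak, homogenize 30 oocytes without detergent, clear twice at 1,000 g, and pellet membranes at 100,000 g for 45 minutes. Both preparations show total expression, so use biotinylation if they need evidence of surface delivery.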